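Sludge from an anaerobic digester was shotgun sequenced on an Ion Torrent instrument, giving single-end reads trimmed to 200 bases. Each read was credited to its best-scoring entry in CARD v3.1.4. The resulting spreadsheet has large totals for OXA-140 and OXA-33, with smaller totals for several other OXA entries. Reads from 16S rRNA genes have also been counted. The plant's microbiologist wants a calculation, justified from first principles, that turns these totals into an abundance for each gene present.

The telling detail is the pairing of OXA-140 with OXA-33 in this release. At 705 and 768 bp, both are exact pieces of the 831 bp OXA-4.

Consider how reads arise from that allele. A 200-base read lying inside it has 831 − 200 + 1 = 632 possible starts. Of these, 506 place it wholly within OXA-140 and 569 wholly within OXA-33. With uniform sampling, about four fifths and nine tenths of such reads therefore fit those entries as well as they fit their source. On any instrument, keeping one winner lets tie-breaking decide the name and can divide one gene among several rows. The procedure follows from this.

1. Since the duplication lies in the references, align them against their whole family and merge contained entries with the full-length allele. Keep every allele that contains them as a candidate. Here the trail leads to OXA-4, and the prominence of OXA-1 does not alter it.
2. Since single winners conceal ambiguity, search again with ties retained and divide tied reads by all reads assigned to the entry.
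3. Since no read spans the gene, assemble the sample and predict genes. Compare them with full-length references, checking coverage and runner-up hits. Name the allele only if the complete sequence distinguishes it.
4. Since assembly can hide minority alleles, map the nucleotide reads back and check for even depth and agreement at distinguishing positions. Retain independently supported variants separately.
5. Since read count is proportional to copy number times length, count each read once against the complete gene. For OXA-4, copies per 16S gene equal (gene reads / 831) / (16S reads / 16S length).
6. Since linked sequences should have similar depth, compare the gene with its contig. A deeper gene suggests other contexts, while a deeper contig suggests copies lacking the gene.

Report the abundance with the family, allele and merged labels. Without a complete assembly, OXA-4 remains only the likeliest allele.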